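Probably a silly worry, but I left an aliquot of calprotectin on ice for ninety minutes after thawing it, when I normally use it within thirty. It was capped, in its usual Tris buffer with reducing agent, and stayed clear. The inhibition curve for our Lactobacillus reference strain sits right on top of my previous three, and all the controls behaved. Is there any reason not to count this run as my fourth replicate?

No, count it as your fourth replicate. Calprotectin is a stable protein, and ninety minutes capped on ice in buffer with reducing agent is gentle handling. The matching curve and normal controls support that.

Just note the thaw-to-use time in your notebook and analyze the run with the other three. As long as it came from its own starter culture, it counts as an independent biological replicate.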